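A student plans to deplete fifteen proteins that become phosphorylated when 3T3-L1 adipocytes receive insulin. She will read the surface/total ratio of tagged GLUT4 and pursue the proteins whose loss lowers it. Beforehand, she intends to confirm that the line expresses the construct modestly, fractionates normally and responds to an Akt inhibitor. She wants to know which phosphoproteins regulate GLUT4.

**If her line passes those checks, can she discard the negatives?**

No. A 3T3-L1 reporter is known to pass all three yet largely miss knockdown effects on endogenous surface GLUT4. Blaming incomplete depletion or redundancy could bury a real regulator.

**What should she measure instead?**

She should measure endogenous surface and total GLUT4 in parental cells. After 2 h without serum in bicarbonate-buffered medium, cells receive 0, 0.5 or 100 nM insulin for 20 min. She stains them live (LM048, 10 µg/ml, 2 h, 4°C), fixes with 4% paraformaldehyde and adds fluorescent anti-human secondary. Total GLUT4 shows whether a surface decrease simply reflects less protein.

**What would justify keeping the reporter?**

Rab10 or Trarg1 siRNA must lower surface/total in parental cells and equally in the reporter, relative to non-targeting siRNA. She tests this three times, with both lines sharing a plate, with and without 100 nM insulin, and requires similar surface transferrin receptor responses. Agreement permits only provisional use, so she should send every phosphoprotein she cares about through parental cells before rejecting it.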